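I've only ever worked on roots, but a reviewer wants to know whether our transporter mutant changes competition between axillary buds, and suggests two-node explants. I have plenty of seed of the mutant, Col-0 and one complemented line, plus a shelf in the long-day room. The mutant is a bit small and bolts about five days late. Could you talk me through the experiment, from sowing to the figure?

The assay suits your setup and takes about seven weeks. You cut a piece of flowering stem carrying two buds, remove the tip, and see whether both grow or one suppresses the other.

Stratify seed for three days at 4 °C and grow about 50 plants per genotype in individual cells of compost, intermixed on the shelf. Start the mutant five days early, but harvest by stage. At around four weeks, check daily for bolts a few centimetres tall. You want two adjacent cauline leaves (those on the stem), each with a bud under about 2 mm where it joins the stem. Aim for 20 to 25 explants per genotype, and sow three runs a week or two apart.

Fill 1.5 ml tubes with sucrose-free liquid ATS or half-strength MS and pierce the lids. With a fresh razor, cut about 5 mm above the upper node and 15 to 20 mm below the lower one, keeping both leaves. Put the base straight into the liquid, with both buds above the lid. Stand the racks on wet paper under a clear propagator cover and top up daily. Practise on spare Col-0 first, as crushed or dry stems cause most losses.

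Photograph beside a ruler daily from day 0 until day 10, and measure both branches in Fiji. The relative growth index is the longer branch divided by the sum of both, so 0.5 means equal lengths and 1 means an outright winner. Count explants where neither reaches 5 mm separately, because two stalled buds mimic weak competition. So does a winner that stops and lets the other bud catch up. To check, plot top against bottom bud length for each explant, joining successive days. Buds growing together follow the diagonal, while catch-up follows an axis and then turns towards the diagonal. Report how often each happens. Since your mutant is small, also compare genotypes at similar summed lengths.

For the figure, show representative explants, the top against bottom plots, the day 10 index as one dot per explant coloured by run, and summed branch length. The index is often skewed, so use a rank or permutation test stratified by run. A shift in the mutant that agrees with the growth paths and disappears in the complemented line answers the reviewer.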